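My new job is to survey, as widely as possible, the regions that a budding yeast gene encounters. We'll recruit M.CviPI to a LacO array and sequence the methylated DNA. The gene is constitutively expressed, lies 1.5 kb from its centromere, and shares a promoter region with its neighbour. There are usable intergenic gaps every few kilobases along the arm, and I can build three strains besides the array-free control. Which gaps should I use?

The place I want to look out from is next to a fastening. If a recorder has to bump into things to register them, then restraining it shrinks the record, even when its chemistry works perfectly.

The fastening here is the kinetochore, linked by a microtubule to the spindle pole body. An array in the nearest gap might mark little except the other clustered centromeres, and I'd be tempted to say that the whole neighbourhood meets nothing else.

What is known concerns nuclear pores. A viewpoint within about 3 kb of a pore attachment picks up several-fold to over tenfold fewer distant contacts than one 6–9 kb off, probably through lost mobility. A centromere is a different anchor, for which the rule is untested, so I have grounds for a check and no assurance about the spacing.

I'll take gaps about 2, 8 and 20 kb from the centromere, with the middle one as my provisional survey strain. I'll also look both ways for Mlp1 peaks, so that I don't step away from one anchor and land beside a pore site. All three get 256 repeats, two hours of weak induction and equal sequencing depth.

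If the suspicion is right, distant contacts should multiply outward while local contacts stay about level. I'll record each count with its distance from the centromere, remembering that the outermost array may represent the gene less well. A low count from the innermost remains a possible placement effect until the others are in.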